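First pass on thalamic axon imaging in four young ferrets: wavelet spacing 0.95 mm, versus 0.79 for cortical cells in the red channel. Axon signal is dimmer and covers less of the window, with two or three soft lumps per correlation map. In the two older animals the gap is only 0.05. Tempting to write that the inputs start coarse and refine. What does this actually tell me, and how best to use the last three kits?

It doesn't yet tell you that the inputs refine. Two or three soft lumps are too few repeats to define a spacing, and with dim signal in a small area, the mask edges and filter can produce a plausible value without any columns. The smaller gap in two older animals could simply reflect brighter or wider labeling.

Before using another kit, fill each animal's axon mask with a constant correlation and run the identical fit (use a smooth decay with matched noise if your code subtracts the mean). Compare real and null values, paired by animal. If the null also gives about 0.95, axon spacing isn't established, though modules could still exist.

Next, restrict the red channel to each animal's axon mask, add noise to match the axon signal quality, and rerun it. If 0.79 moves toward 0.95, the measurement explains the gap. If it holds, the mask can reveal columns, but the axons may still lack them. Degrade the older axon data to match the young data too. Then check whether the lumps hold their positions across split halves of the events and different filter cutoffs.

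I'd put all three remaining kits at the young age, where the claim rests, and aim for better labeling. Cover more of the thalamic nucleus, allow as much expression time as the age permits, and record longer. Aim for at least 3 mm of labeled field, or three to four cycles, with both channels analyzed through one mask.

If the gap survives, and both channels show repeating patches and depart from their nulls, you have evidence that young inputs are coarser, though refinement will need more older animals. If coverage stays limited, report how well axonal and cortical patterns match locally against a shuffled control.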